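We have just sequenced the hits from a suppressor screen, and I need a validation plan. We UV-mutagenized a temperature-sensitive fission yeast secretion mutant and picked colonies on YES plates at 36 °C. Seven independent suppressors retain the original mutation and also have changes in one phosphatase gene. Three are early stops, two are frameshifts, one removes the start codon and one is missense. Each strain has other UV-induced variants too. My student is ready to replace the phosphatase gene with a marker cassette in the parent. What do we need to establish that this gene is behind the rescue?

The decisive strains are copies of your actual suppressor alleles in the temperature-sensitive parent. Stops, frameshifts and start losses can leave residual or altered function, however often they recur. The cassette replacement could worsen growth while those alleles rescue it. If your student can build only one set of strains, make it the exact edits.

1. Pick the missense allele and at least two apparent nulls, such as the start loss and an early stop.

2. Introduce each change at the native locus of the unmutagenized parent, preserving all other coding and regulatory sequence, and confirm it by sequencing. If a marker is needed, give the control parent the identical insertion.

3. Spot tenfold dilutions of the parent, each reconstruction and its original suppressor side by side, adding the deletion if you have it. Use YES at 36 °C and at the permissive temperature. Do not substitute a secretion reporter or another stress, because the deletion can resemble the suppressors in those assays and still do the opposite under your selection.

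4. Call an allele sufficient if its reconstruction grows like the original suppressor. Treat it as equivalent to the deletion only if those two also match at 36 °C. A deletion that fails to rescue does not rule out the phosphatase.

5. Cross each suppressor to the temperature-sensitive parent of opposite mating type, so that every spore inherits the secretion defect. Two rescued spores per tetrad indicate one locus. Sequence separate pools of about twenty rescued and twenty unrescued spore clones. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked variants stay near 50%. Score a heterozygous diploid too if you can maintain one, remembering that recessiveness does not prove complete loss.

6. If an edit rescues only partly, use the cross to identify additional contributors.

The deletion may well agree with your alleles. Evidence for reversals is too narrow to say how common they are, and step 3 will answer the question for this gene.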